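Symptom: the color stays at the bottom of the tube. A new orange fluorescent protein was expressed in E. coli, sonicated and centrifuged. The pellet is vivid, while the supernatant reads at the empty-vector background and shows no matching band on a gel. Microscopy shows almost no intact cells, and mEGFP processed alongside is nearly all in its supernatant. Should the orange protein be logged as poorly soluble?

Yes, log it as poorly soluble under these conditions. Sonication misleads when it disperses fluorescent aggregates into the supernatant, making them look dissolved. A bright supernatant would therefore call for extraction in mild detergent, such as B-PER, without sonication. Labs report mixed results on this effect, so check it in such cases by lysing a culture both ways. Here the supernatant is blank, so no dispersed material is inflating it, and the cells clearly broke. The ordinary reading stands. Try a lower expression temperature or another variant.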